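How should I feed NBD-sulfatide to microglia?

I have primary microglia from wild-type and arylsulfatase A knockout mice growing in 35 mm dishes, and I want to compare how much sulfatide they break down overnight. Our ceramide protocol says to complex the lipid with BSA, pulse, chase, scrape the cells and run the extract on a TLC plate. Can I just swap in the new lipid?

**Best answer:** Change both the carrier and the sample you collect. Unlike ceramide, sulfatide has a negative charge, so you can deliver it like a plasmid. FuGENE HD can give three to four times the uptake you get with BSA. The fluorescent products are then mostly exported, so scraped cells alone will understate breakdown.

Per dish, take up 5 nmol dried NBD-sulfatide in 1.5 µL methanol, combine with 1.5 µL FuGENE HD, and add to subconfluent cells in phenol red-free medium. After 6 hours at 37 °C, wash and chase for 18 hours.

Put that chase medium through conditioned C18, rinse with 4 mM HCl, and elute with 1:1 chloroform/methanol. Dry, redissolve, and develop your plate in chloroform/methanol/acetic acid (190:9:1) beside NBD standards.

When you scan it, look for galactosylceramide. Knockout microglia still release labeled fatty acid, apparently by direct deacylation, so that band cannot prove arylsulfatase A activity.

Microglia do load this way, but their improvement over BSA hasn't been quantified. Check viability and label per milligram of protein with each carrier first.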